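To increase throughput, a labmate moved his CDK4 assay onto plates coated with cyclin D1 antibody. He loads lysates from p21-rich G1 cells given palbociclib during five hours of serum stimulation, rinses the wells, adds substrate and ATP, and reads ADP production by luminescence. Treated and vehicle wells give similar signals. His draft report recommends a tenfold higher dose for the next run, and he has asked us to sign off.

The higher dose is not justified. A coated well behaves like an immunoprecipitation: rinsing removes palbociclib, and the antibody retains cyclin D1-CDK4 with or without p21. Although p21-bound complexes dominate before treatment, the drug apparently leaves the active ones p21-free. Cyclin capture can therefore retain full activity and T172 phosphorylation while p21 capture loses both.

He should choose the dose from phospho-T826 pRb divided by total pRb in whole lysates. He should then load each lysate into separate cyclin D1, cyclin D3 and p21 capture wells, and report both recovered CDK4 and activity per recovered CDK4. If cellular pRb phosphorylation is suppressed, unchanged cyclin wells are compatible with an effective dose. Lower p21-associated activity adds support, but is not specific to CDK4 inhibition.

This expectation comes from qualitative blots in one cell line, so he should verify it on plates. Roscovitine throughout stimulation should lower the cyclin-captured signal, whereas prior p21 depletion should spare the activity in palbociclib-treated lysates.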